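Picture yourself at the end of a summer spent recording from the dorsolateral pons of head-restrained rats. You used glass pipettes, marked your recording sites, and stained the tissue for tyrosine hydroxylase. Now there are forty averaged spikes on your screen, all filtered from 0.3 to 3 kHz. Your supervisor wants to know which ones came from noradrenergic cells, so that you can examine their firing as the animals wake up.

You will be tempted to pick the wide, notched ones. But ordinary spikes can be just as wide, and putative noradrenergic spikes often have no notch. Look for a trough that arrives late relative to the first phase. From spike onset, time the zero crossing after the main peak, D2, and the following trough, D3. Divide D3 by D2. Ordinary spikes stretch as a whole, so they stay near 1.5. Above about 1.7, you have a candidate. That cutoff is provisional, so check for a gap in your own ratios, and then check your histology.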